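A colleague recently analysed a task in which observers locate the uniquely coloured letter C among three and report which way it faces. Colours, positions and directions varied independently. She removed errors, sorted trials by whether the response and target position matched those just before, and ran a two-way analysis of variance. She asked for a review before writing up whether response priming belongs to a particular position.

Her analysis answers the question for adjacent trials only. Even a precise zero at changed positions would leave open a benefit there from responses made two or more trials earlier. Such delayed transfer rests on little evidence and has no settled mechanism, but her own data can test it.

She should return to the unfiltered sequence and code eight lags before dropping errors. One mixed regression should include, for every lag, response match, colour match, what occupied the current target's position, and that occupant's interaction with response match. She should then estimate changed-position priming at lag one and over a predeclared older window, and contrast them. Both intervals must exclude a worthwhile effect before she writes "position-specific".

She should also build a single history score, adding +0.5 for each response match and −0.5 for each mismatch, discounted geometrically by age. Three spatial weightings need comparing by AIC: equal everywhere, same position only, and exponentially declining with distance. Finally, plotting predictions against observed priming at each lag will expose errors that the ranking hides.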